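My reading keeps returning to one idea: an early difference can be erased while the experimenter waits.

Immunologists rank T cell receptors by how much of an activation marker, CD69, they induce. The marker builds towards a ceiling, so overnight a weak receptor can draw level with a strong one. At four hours they remain distinguishable.

In pooled stem cell screens, potent differentiation factors act within a day. Their cells then divide slowly and die more often, so harvesting days later loses strong hits. In both cases, waiting conceals a real response.

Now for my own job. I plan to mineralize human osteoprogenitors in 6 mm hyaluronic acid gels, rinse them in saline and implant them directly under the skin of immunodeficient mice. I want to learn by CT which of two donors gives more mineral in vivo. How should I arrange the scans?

I too am ranking responses that may not last. My donors correspond to the receptors, but they might converge by loss, as the screen's hits disappear. A late scan could then report a false tie.

Gelatin methacryloyl implants lacking an osteoinductive factor can show mineral in weeks 1–3 and resorb it after about week 5. That evidence is thin and my gel differs, so I will scan a pilot before implantation and weekly through week 5, at one threshold. I will compare donors before mineral declines substantially, probably by week 3. Should I need lasting implants, I will test adding BMP-2 at implantation.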